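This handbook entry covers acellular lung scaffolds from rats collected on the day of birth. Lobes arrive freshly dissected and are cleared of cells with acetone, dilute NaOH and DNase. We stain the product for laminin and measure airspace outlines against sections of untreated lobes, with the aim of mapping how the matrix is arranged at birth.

1. First agitate intact lobes in fresh 5 mM EDC carbodiimide in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. This crosslinks immature matrix, which can otherwise collapse during even gentle cell removal.
2. Rinse well with ultrapure water, because prolonged crosslinking could trap cellular proteins.
3. Only then begin extraction, since acetone would let EDC into cells.
4. Check for open airspaces, continuous laminin and absent cell markers, including a lobe processed without EDC. The recipe comes from mouse pancreas, so lung may need a different concentration or time.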